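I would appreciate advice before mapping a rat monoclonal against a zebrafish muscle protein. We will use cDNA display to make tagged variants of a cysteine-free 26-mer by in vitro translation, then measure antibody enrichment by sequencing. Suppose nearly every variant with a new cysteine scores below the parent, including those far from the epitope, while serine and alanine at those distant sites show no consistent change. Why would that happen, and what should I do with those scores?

Introduced cysteine can lower enrichment regardless of position in PepSeq scans of GroEL peptides with mouse monoclonals. Your system may share that behaviour. The cause is unresolved: disulfides, poorer translation and other thiol reactions are all possibilities.

Check your pattern in triplicate at about five distant sites, comparing cysteine, serine, alanine and wild type. Reducing and capping thiols, then removing the reagents before adding antibody, is worth trying beside untreated probes, but is no proven cure. If the pattern holds, exclude cysteine from contact calls and require several different substitutions to support each contact.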